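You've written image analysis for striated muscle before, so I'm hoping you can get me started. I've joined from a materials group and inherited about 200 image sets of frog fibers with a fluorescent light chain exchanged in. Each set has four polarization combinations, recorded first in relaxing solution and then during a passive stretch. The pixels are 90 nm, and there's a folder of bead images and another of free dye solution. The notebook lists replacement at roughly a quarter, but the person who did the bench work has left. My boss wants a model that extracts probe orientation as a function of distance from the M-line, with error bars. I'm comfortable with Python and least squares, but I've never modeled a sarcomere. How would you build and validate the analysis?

I'd fit a blurred sarcomere model to all four channels, keeping label density separate from orientation. Exchange in rigor can favor heads outside thin filament overlap, probably because they're easier to reach, so that quarter replacement may be concentrated near the M-line. This doesn't hold in every preparation, so check it in your frog fibers.

1. Calibrate. Subtract background, get the point spread function and registration from the beads, and use the isotropic dye for channel gains and flat fields.
2. Extract profiles. Locate M-lines and average aligned sarcomeres of similar length within each fiber.
3. Model the geometry. Start with a 1.6 µm thick filament, a central 0.15 to 0.2 µm without heads, and thin filaments extending about 1 µm from each Z-line. Stretch moves the overlap boundary while the label stays put.
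4. Fit. Share one smooth density profile between rest and stretch, allowing for bleaching. Compare it with uniform labeling, since blur alone dims the filament tips. Fit order parameters P2 and P4 in two or three zones per half-filament, since resolution is roughly 250 to 300 nm at best. Include high-aperture polarization mixing, blur intensities rather than ratios, and weight by photon noise.
5. Bootstrap over fibers, grouped by animal, for error bars.
6. Validate. Simulate constant orientation with center-heavy labeling and slight misregistration, confirm that no gradient appears, then recover a known one.

Try ten sets first. Look up the exchange solution, sarcomere length during exchange and probe attachment. The first two suggest where the label went, and you need the last to translate probe angles into protein orientation.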